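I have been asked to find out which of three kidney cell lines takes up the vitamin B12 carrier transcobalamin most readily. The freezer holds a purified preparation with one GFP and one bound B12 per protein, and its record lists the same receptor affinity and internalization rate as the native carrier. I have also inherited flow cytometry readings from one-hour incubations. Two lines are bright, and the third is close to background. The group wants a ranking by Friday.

The standard approach is to rank cells by fluorescence, which can fail when a few tags stand for an enormous cargo or when the tag prevents entry. Ferritin is the case I remember. With a few GFPs for thousands of iron atoms, it might nourish a cell that stays dark. There I would starve the recipients and look for recovery while excluding other sources.

Does that apply here? Tags per carrier divided by cargo per carrier is one divided by one. Every vitamin molecule arrives with its own label, and this fusion binds and enters like the native protein. Both reasons for distrusting a dim sample are absent, so I have no need for a rescue assay.

I will gate on live single cells, subtract each line's autofluorescence, and compare median signals across independent cultures. A cold incubation will estimate surface binding, and excess unlabeled carrier will check specificity. If the third line stays near background, I will rank it last for transcobalamin uptake under these conditions.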